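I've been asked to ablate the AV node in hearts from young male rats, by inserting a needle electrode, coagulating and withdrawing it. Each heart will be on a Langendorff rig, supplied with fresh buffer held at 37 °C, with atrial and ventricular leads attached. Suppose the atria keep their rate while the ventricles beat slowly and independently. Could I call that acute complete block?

Cooling can impair conduction, but the temperature is controlled.

What gives me pause is drawing hot metal out of muscle, which can adhere and tear. In a living rat that may cause fatal bleeding, hence the case for resting a polished 0.8 mm tip between the fat pad and aorta. Labs report mixed outcomes, so I'd check that before any survival work.

But bleeding to death requires a blood volume to lose. These hearts are isolated and fed from a reservoir, and their perfusate drains away anyhow. Sustained dissociation would mean acute complete block, though it would say nothing about survival. I'll use the needle as planned.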